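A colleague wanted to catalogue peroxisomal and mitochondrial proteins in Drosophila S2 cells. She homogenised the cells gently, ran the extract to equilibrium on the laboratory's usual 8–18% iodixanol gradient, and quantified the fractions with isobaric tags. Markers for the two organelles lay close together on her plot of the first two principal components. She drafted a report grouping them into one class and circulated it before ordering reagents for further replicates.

Merging is premature. First inspect later components, where this pair may separate. Using full profiles, divide the mean Euclidean distance between the marker sets by each set's mean internal distance.

If the ratios remain near one, try differential centrifugation. Her gradient sorts by density, whereas pelleting rate follows diameter² × (particle density − medium density). Mitochondria are often larger, which is probably why closely spaced spins can distinguish them from peroxisomes even though every pellet is mixed.

She should retain gentle lysis in isotonic, detergent-free sucrose, remove intact cells at 200 × g, and take nine successively harder spins up to about 120,000 × g. The pellets and final supernatant go into one multiplex per replicate, with each protein's signal scaled to total one. She should then rescore, watching peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion especially.

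This advantage rests on limited evidence from human cells, and experience with iodixanol is mixed: denser gradients separate the pair well from mouse liver pellets. She should therefore blot pilot fractions for both organelles before buying labels.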